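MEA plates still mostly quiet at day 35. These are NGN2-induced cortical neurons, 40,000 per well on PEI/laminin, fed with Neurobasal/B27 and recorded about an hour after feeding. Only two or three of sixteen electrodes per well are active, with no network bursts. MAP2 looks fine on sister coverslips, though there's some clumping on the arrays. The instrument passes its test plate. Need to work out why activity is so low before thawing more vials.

The likeliest cause is a lack of astrocytes, assuming none were added. NGN2 neurons alone can look fine by MAP2 yet form few working synapses, whereas cocultures usually burst by weeks three to five. Add primary rodent or human astrocytes in the first few days, at one per one to four neurons, with about 2 µM AraC if they overgrow. Adding them to a current plate is worth trying, allowing two to three weeks.

Next come the medium and timing. Neurobasal suppresses firing, and a fresh feed can quiet cultures for hours. Move to BrainPhys with B27 and 10 ng/mL each of BDNF and NT-3 through half changes over a week or two. Record about 24 hours after feeding, following ten minutes of equilibration at 37°C and 5% CO2.

The third suspect is coverage, since clumping pulls cells off the electrodes and coverslips won't reveal that. Your cell number is reasonable if spotted, but may be sparse across a whole well. Next time, use 0.1% PEI in borate buffer, rinse four times, dry overnight, and spot a single-cell suspension in 5 to 10 µL with 10 to 20 µg/mL laminin. Let it attach for an hour in a humidified incubator before topping up.

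You can separate these without thawing anything. Photograph the arrays and compare them with the activity map. If only covered electrodes fire, coverage is limiting. Then record before a feed and 1 and 24 hours afterwards, with spike detection at about 5.5 to 6 times the noise, and switch half the wells to BrainPhys. Finally, give a few wells 50 to 100 µM 4-AP. More spikes without synchrony suggests excitable but poorly connected neurons, which supports adding astrocytes.

If covered electrodes stay silent, check sister coverslips by calcium imaging with KCl, or by patching. Poor responses there would send me back to NGN2 induction and selection. Otherwise, thaw one vial and compare wells with and without astrocytes in BrainPhys.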